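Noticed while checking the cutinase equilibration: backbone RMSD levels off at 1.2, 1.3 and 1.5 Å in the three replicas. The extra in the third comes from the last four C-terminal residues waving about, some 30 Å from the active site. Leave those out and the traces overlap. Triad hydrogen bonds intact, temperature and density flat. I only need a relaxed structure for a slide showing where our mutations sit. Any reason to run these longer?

No, you have what you need. Three replicas levelling off at 1.2 to 1.5 Å with an intact triad are well settled for this purpose, and a mobile C-terminus that far from the active site is normal.

Take the last frame of either of the first two replicas, make the protein whole if it crosses the periodic boundary, and strip the water and ions. Show it as a pale cartoon, with the mutation sites as labelled Cα spheres and the triad as sticks in a second colour. Save the session so that you can reuse the view when the mutation list changes.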